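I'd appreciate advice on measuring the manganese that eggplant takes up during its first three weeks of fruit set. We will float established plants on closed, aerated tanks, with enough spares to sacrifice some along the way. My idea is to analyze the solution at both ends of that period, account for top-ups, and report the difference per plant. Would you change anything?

Early fruiting is the detail that matters. In aerated floating eggplant, just over half the manganese leaving solution at that stage goes unrecovered in the plants, against roughly a seventh during vegetative growth. Your own tanks' share could differ, so regard the solution figure as a maximum and don't simply halve it.

Harvest several whole plants at each end of the period. Dry, weigh and analyze roots, stems, young leaves, mature leaves, flowers and fruit separately. Total dry mass times manganese concentration for each plant, then report the final average minus the initial average.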